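A pig's nasal swab can be rich in influenza virus and still give nothing with "universal" subtyping primers. Those primers were validated mainly on bird viruses, and probably fit European swine lineages poorly, since another viral gene amplifies from the same swab. More generally, a test established on one version of its target may be silent about other versions, however abundant they are.

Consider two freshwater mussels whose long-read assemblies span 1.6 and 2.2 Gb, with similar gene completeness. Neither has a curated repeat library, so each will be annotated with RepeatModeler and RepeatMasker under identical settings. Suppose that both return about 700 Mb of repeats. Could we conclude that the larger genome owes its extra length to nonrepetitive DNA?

That conclusion treats whatever a test fails to recognise as something else. As the primers suit bird viruses, this pipeline suits interspersed elements and tandem repeats with short units. Long satellite arrays correspond to the swine lineages, which can be plentiful and yet unreported. If the larger mussel carries more of them, repeat expansion would be wrongly dismissed, and identical settings would offer no protection. The pipeline can miss most tandem sequence in a slug. In mussels, this is a suspicion to be tested.

For each species, hardmask the interspersed repeats in a working copy and run standalone Tandem Repeats Finder. Begin with a maximum period of 500, try 2000 on one chromosome, and keep the higher value if coverage grows appreciably. Merge the hits with the RepeatMasker intervals so that each base counts once. If hidden arrays explain the size difference, the larger assembly should gain roughly 600 Mb more than the smaller. Check any claim about a particular element class with a second pipeline, because class shares depend on the software. Then compare the species on their merged totals, and softmask each original assembly with those same intervals.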